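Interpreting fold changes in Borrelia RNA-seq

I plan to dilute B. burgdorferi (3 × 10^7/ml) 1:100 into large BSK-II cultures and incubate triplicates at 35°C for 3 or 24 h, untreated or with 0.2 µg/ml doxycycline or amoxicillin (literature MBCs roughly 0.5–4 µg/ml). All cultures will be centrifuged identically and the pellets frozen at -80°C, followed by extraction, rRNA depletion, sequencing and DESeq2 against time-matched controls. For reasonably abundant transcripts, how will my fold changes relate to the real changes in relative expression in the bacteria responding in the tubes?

Your fold changes should closely reflect the real changes in relative expression, in both direction and approximate size, averaged over the cells in each culture.

The main thing that could separate the two is harvesting, because spinning large, dilute cultures takes long enough for some transcripts to change. However, treated and control cells get the same handling, so shared shifts largely cancel. Serious distortion would require a strongly drug-specific response to the spin, and that is likely to be minor beside 3 or 24 h of exposure. Transcript-specific biases in extraction, rRNA depletion and sequencing also largely cancel, since each gene is compared with itself.

At 0.2 µg/ml, both drugs are below the quoted MBCs, so growth may slow but the RNA should come mainly from intact, responding cells. Starting at 3 × 10^5/ml keeps even the 24 h controls well short of stationary phase. DESeq2 normalises for library size, and abundant transcripts have little counting noise, so triplicates should estimate twofold or larger changes well.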